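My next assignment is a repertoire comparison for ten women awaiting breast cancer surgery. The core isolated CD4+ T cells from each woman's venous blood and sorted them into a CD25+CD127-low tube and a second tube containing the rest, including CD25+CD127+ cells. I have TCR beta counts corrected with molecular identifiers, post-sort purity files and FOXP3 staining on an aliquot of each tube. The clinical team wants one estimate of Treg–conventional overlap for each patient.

I have to decide whether the second tube is a fair conventional population. I would doubt that for cells extracted from a breast tumor, where CD25+CD127+ cells can express FOXP3, CCR8, LAYN and CTLA4 and share clones with Tregs. Pooling them there can inflate overlap. These samples came from venous blood, however, where such cells are mostly conventional memory or activated cells. The core's two tubes suit the question, and I will use them as sorted.

I will start with routine quality control, confirming that FOXP3 is concentrated in the Treg aliquots and recording each tube's purity and cell yield. Then I will remove nonproductive rearrangements and define clonotypes consistently by V gene, J gene and CDR3 nucleotide sequence.

Next I will divide each clonotype's molecule count by its tube's total. Calling the Treg frequency t and the conventional frequency v, I can calculate Morisita–Horn similarity as 2Σtv / (Σt² + Σv²). The sums cover every clonotype found in either tube, with zero entered where one is absent. A result of zero means no detected sharing, and one means identical frequency distributions. Each woman gets her own calculation.

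Since large clones dominate that index, I will also add up t across the shared clonotypes to show how much of the Treg repertoire is involved. The Treg tubes probably contain fewer cells, so I will subsample to a common molecule count and see whether the conclusions hold.

After that I will compare the shared clones with the purity files. A sequence that dominates one tube and barely appears in its partner could reflect a percent or two of carryover, and I will flag it accordingly.

The team will receive ten similarity values, accompanied by shared fractions, depths and purities. I will label the table as overlap between circulating Tregs and conventional CD4+ T cells.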